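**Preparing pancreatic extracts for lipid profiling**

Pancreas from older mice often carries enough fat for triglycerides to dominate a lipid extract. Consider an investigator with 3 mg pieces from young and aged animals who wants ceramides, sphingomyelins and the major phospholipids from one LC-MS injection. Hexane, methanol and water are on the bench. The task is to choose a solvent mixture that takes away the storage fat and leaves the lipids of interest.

Use methanol containing 2% water, and measure that water accurately. This is enough to send most triglycerides and cholesteryl esters into hexane while phospholipids and hexosylceramides remain below. Going to 95% methanol looks harmless if only phospholipids are monitored, but ceramides as a class are very sensitive to water. Taking their signal with dry methanol as the reference, roughly three quarters remains at 2% water and less than half at 5%. Chain length offers no evident protection.

Extract the tissue with class-matched standards already present, including deuterated ceramide. To the dried lipids, add 1 mL of the prepared methanol and 2 mL of hexane. Give three 30-second vortex mixes, spin for five minutes, and dry the bottom layer under nitrogen at 30°C. Redissolve with less dilution than crude extract needs.

The proportions above are approximate, and absolute recoveries may be lower. For fatty specimens especially, assay both layers from a pool at 0%, 2% and 5% water, in triplicate, and keep the driest mixture that removes enough fat.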